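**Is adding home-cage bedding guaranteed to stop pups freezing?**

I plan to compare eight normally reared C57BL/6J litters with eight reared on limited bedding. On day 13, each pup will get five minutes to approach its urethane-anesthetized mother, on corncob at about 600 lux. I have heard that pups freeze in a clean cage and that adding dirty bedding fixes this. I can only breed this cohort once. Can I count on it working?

It is your best bet, but it isn't guaranteed. Most pups like yours do freeze on entirely clean bedding, and the cause is unknown. About nine in ten normally reared pups approach on a mixture. Its advantage comes from bench experience rather than side-by-side proof, and the ratio hasn't been shown to be optimal.

Mix 30 cc of the litter's own soiled bedding with 100 cc of clean corncob, and spread it evenly in a standard cage. Reserve enough for a fresh batch per pup, especially from the limited-bedding cages, and match sampling location and days since cage change. Clean and dry the test cage between pups, and keep mother and pups warm.

Even then, expect half to three quarters of your limited-bedding pups not to approach. That alone doesn't mean the mixture has failed. They may sit still or move away, so score immobility separately. Keep non-arrivals as censored observations and account for litter.

Your conditions match those behind this experience, so use the mixture for both groups and report immobility alongside approach.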